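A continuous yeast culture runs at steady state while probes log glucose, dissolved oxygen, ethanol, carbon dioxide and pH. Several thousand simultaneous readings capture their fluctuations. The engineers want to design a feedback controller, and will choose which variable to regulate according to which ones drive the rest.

Uptake saturates, so some couplings here may be curved. Expanding one gives y(t+1) ≈ ax(t) + bx(t)². A linear model cannot represent the square and may recruit other probes as proxies. Phase shuffling destroys those relationships, so partial directed coherence can show significant false links network-wide.

Mutual information captures curvature. Therefore cross-check using partial mutual information on mixed embedding (PMIME), which selects lags by added information. Base no controller on a much denser, conflicting linear network. PMIME itself can miss frequency-specific coupling, and evidence is mixed, so validate both on simulated cultures.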